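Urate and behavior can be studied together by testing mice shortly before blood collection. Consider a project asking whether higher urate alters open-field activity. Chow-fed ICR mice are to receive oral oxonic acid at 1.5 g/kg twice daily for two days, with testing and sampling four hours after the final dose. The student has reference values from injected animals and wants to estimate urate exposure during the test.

Establish exposure before testing behavior, because injected responses do not predict oral ones. This schedule can leave urate near control concentrations, and supplementing each dose with 1.5 g/kg inosine achieves only about 120 µM. In Kunming mice, however, seven daily oral doses of inhibitor alone at 250 mg/kg can elevate urate, accompanied by renal injury. Outcomes differ among laboratories. Check your intended regimen against saline at roughly one, two, four and eight hours, and schedule behavioral testing within a confirmed rise.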